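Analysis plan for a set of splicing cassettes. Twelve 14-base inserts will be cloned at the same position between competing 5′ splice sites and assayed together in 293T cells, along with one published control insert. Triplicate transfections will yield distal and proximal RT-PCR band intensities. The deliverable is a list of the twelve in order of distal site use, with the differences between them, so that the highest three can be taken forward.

The single shared control is sufficient for this study. Control inserts are known to disagree in 293T reporters with competing sites, and a published one can suppress the proximal site. That matters when inserts are classified as active or inactive, because the control then defines what counts as no effect. Such a study would ordinarily need six to nine screened controls.

Here the output is an ordering within one experiment. Subtracting the control moves all twelve values by the same amount, and it cancels from every comparison: (A − control) − (B − control) = A − B. Neither the order nor the gaps depend on whether the control is neutral.

The analysis will proceed as follows.

1. All thirteen constructs will be verified by sequencing, including their junctions.
2. They will be transfected in triplicate on the same day, using one batch of cells and equal amounts of DNA.
3. RNA will be harvested and amplified in parallel, with cycle numbers and exposures kept below saturation. Signals will be corrected for product length if the detection method requires it.
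4. Distal use will be calculated for each well as distal / (distal + proximal).
5. Each insert will be summarized by its mean and standard deviation, with individual wells plotted. The control will appear as a common reference line.
6. Inserts will be sorted by mean distal use. Pairwise differences will be given with confidence intervals adjusted for multiple comparisons, and inserts that cannot be separated will be described as unresolved in order.
7. If third and fourth place cannot be separated, the contenders will be retransfected side by side.

The report will describe inserts as giving more or less distal use than one another. Position above or below the reference line will not be used to label them suppressors or enhancers. We will run the experiment with its one control and advance the three highest-ranking inserts.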